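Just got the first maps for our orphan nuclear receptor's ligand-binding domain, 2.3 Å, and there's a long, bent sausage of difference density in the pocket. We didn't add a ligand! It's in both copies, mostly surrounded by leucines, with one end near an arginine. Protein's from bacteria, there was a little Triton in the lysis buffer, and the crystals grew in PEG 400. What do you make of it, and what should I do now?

My bet is a fatty acid picked up from the bacteria, with its carboxylate on the arginine and its tail among the leucines. Palmitate and cis-vaccenate are good candidates, though a bend alone doesn't establish a double bond. PEG 400 comes next, but usually prefers more polar surroundings. Triton is least likely unless there's a bulky lump for its ring and branched tail.

Finish the protein model with the pocket empty and save that unbiased map. Then refine C16 and C18 fatty acids and a PEG fragment separately, comparing residual density, B factors and polder maps in both copies. Look for a forked end about 2.7 to 3.1 Å from the arginine nitrogens. A second tail and a strong headgroup peak would suggest phospholipid instead.

The map won't settle identity at 2.3 Å, so solvent extract a few hundred micrograms of protein that has never seen PEG and run negative-mode LC-MS, or GC-MS after methylation. Use glass and include a buffer blank, because palmitate and stearate are everywhere. Native MS can confirm the bound mass. If it stays unidentified, deposit it as an unknown ligand.

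Binding doesn't make it the physiological ligand. To test its importance, strip it with Lipidex, add candidates back, and measure thermal stability and coactivator peptide binding, with an arginine mutant for comparison.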